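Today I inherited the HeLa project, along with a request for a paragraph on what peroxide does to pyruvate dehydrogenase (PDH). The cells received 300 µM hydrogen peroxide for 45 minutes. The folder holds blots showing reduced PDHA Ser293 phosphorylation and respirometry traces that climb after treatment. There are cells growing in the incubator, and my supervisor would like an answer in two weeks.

I am tempted to write "activated," but nothing in this folder measures the enzyme's rate. Peroxide can reversibly oxidize three cysteines in DLAT, the E2 subunit, and hold the complex back even after PDHA loses its inhibitory phosphate. The climbing traces could reflect glutamine burning. My working expectation is therefore lower activity.

First I need PDH rates per milligram of protein from treated and untreated mitochondria, isolated with phosphatase inhibitors. I must read the buffer recipes, because a stray reductant could repair DLAT and hide the answer. I will also match seeding and harvest times, as cells destroy peroxide quickly.

If activity is down, I will see whether it stays down with dichloroacetate, which would argue against phosphorylation as the cause. I will also rerun respiration with glutaminase blocked, where I expect peroxide to push it downward.

Not every laboratory sees this pattern, so I have to verify it at our dose in HeLa. My placeholder will say that phosphorylation decreased, while activity remains unmeasured and may have dropped through DLAT oxidation.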